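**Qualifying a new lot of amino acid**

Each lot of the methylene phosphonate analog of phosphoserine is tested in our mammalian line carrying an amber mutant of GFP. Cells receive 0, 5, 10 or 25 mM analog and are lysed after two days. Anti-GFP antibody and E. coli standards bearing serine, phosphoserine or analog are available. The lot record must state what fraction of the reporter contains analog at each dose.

1. **Keep the Phos-tag run too short to resolve phosphoserine from serine.** Analog-bearing GFP can be far above both by then, and further running can blur it enough to make a good lot look poor. Start at 25 mA for 100–120 minutes on an 8% gel, with standards beside the lysates.
2. Judge timing by the analog standard, shortening the run if it smears. Its pKa would suggest an intermediate position, which is an unreliable guide. The high position has limited supporting evidence, so the standards decide for our construct.
3. Transfer the resolving gel untrimmed, since cutting around the usual GFP position could discard the signal.
4. Identify the upper band that lines up with the analog standard and is missing at 0 mM. Record upper / (upper + lower) for each dose. Expect a substantial lower band, perhaps half the signal, even at the top dose.
5. Run ordinary SDS-PAGE too, where merging argues against a size difference.
6. Request tandem mass spectrometry for analog, phosphoserine, serine and glutamine, because position alone cannot identify a residue.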